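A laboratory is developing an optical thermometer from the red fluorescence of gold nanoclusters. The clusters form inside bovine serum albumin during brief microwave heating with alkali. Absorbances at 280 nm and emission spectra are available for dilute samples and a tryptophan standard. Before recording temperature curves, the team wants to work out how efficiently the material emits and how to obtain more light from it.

In dilute solution, integrated emission I is proportional to absorbance A times quantum yield. Dividing by a reference, r, cancels the instrument factor. Correcting for refractive index n gives QY = QYr × (I/Ir) × (Ar/A) × (n/nr)², with QYr = 0.12 for tryptophan. For the sample, count only the band around 650 nm.

That efficiency depends on the template. Purity counts most, possibly because stray proteins compete for gold, so require ≥98%. Defatting might seem helpful because it eases unfolding, yet hot alkali largely unfolds either form. What remains is the loss of bound fatty acids, which aid emission, perhaps by stiffening the clusters' environment. Thus pure, non-defatted albumin is the best unmodified template.

It also follows that loading defatted protein with fatty acid should help. A protein mass m contains m/66,400 moles, so six equivalents of palmitic acid weigh 6 × m × 256/66,400, or 2.3 mg per 100 mg. Introduce this in ethanol before or directly after synthesis for approximately one-quarter higher yield.

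The mechanism is unproven. Verify your lot with 0, 1, 2 and 6 equivalents, matching solvent, age and temperature.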